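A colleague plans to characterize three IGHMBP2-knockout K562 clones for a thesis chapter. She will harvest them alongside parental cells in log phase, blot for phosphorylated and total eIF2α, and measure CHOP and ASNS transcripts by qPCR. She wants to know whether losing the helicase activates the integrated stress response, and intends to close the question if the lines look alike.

These are full knockouts at rest, where ATF4 translation readouts rise modestly without detectable increases in her markers. She should add a flow reporter with mApple behind ATF4's upstream open reading frames and separately driven EGFP, normalizing median mApple/EGFP to same-day, vehicle-treated parental cells. Each color needs inspection, since GFP falls in these knockouts. Every line should receive DMSO or the inhibitor ISRIB (500 nM, 24 hours), with IGHMBP2 re-expression tested alongside. If mApple rises and both interventions significantly narrow the ratio gap, she should write "consistent with a mild integrated stress response."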